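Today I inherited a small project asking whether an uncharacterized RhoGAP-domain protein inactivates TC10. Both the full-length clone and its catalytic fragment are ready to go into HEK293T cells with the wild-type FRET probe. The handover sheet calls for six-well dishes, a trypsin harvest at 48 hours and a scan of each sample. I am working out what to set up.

The harvest has to go. Trypsinization by itself takes this probe from almost maximal activity to baseline, so both constructs could look dead even if they work. I will plate on coated glass and image the cells where they grew, measuring background-subtracted YFP/CFP ratios.

Probe alone should sit near the active mutant and well above the inactive one, and p190RhoGAP should pull it down. Only then will an unchanged ratio tell me anything. The old sheet is worth keeping for activators, since detached cells leave the signal room to rise.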